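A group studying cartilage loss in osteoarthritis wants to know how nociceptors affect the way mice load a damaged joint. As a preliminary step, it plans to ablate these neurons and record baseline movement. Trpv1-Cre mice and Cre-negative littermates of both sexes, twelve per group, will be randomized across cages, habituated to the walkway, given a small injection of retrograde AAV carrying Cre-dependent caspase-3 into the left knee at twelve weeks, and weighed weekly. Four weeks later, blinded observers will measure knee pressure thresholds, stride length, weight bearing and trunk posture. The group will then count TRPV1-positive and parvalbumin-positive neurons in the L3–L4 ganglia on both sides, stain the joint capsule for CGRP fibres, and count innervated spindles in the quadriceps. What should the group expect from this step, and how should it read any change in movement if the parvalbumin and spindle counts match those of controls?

The likely outcome is a partial loss of nociceptors supplying one knee, with little change in ordinary walking. These fibres are mostly quiet in a healthy joint, so pressure thresholds may rise while stride, weight bearing and posture stay normal. Twelve mice per group can reliably reveal only differences somewhat larger than one standard deviation.

Damage to proprioceptors is an obvious concern, because Trpv1-Cre is active more broadly during development. However, a virus given at twelve weeks requires Cre to be present then, and adult proprioceptors should have little or none. Even leakage into the quadriceps should therefore spare them. Injection injury and viral exposure are shared by the Cre-negative littermates, and weekly weights would reveal substantial systemic illness.

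The greater risk lies in what the ganglion counts can resolve. The knee is supplied by perhaps a few hundred neurons, whereas L3 and L4 together hold on the order of ten thousand, including several thousand that express TRPV1. Killing one or two hundred would lower the TRPV1 count by about 5%, probably less than the variation between sides. Successful ablation could thus look like failure. Normal parvalbumin totals likewise cannot exclude a small local loss, although intact quadriceps spindles are more direct reassurance. Capsule CGRP staining is much better placed to show the lesion, since it samples the targeted territory, where a large fraction of fibres could disappear.

The group should proceed with the experiment as designed, judging ablation by capsule CGRP density against the opposite knee and Cre-negative controls, and expecting nearly unchanged ganglion totals. If those fibres are depleted and the parvalbumin and spindle counts match controls, altered movement is most reasonably read as a consequence of losing TRPV1-expressing knee afferents. It would not demonstrate pain relief in these uninjured animals, and it would become the baseline against which later loading of the damaged joint is measured.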